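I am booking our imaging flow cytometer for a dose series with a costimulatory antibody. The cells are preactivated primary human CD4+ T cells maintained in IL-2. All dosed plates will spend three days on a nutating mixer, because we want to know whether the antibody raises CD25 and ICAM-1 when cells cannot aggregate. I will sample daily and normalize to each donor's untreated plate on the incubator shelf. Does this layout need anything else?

It needs untreated cells on the mixer. Days of gentle motion can themselves reduce CD25 and ICAM-1 on activated CD4+ cells, even with IL-2 supplied. Your antibody could lift both from that lower baseline and still look inactive against the shelf control.

1. Split one activated batch per donor into two complete dose series, each including zero. Mix one and leave the other still, matching plates, volumes and densities.
2. Stain at the split and on each day. Export intensities for all live single cells, as positive fractions can conceal dimming.
3. At zero dose, calculate log2(mixed / still) for each marker. A negative value shows a lowered baseline.
4. At every dose, calculate log2(treated / untreated) using the control from the same motion condition and day. Compare the two curves within donors.
5. Inspect the wells for reduced aggregation, and verify that survival is unchanged.

Findings vary among laboratories, and no general effect size is established. Run step 3 as a pilot to learn what your mixer does.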